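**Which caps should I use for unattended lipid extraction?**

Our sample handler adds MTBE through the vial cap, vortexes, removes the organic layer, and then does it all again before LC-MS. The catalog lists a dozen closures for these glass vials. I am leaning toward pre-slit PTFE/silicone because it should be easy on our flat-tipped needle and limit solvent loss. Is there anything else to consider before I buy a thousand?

**Best answer**

Get discs made of PTFE alone. Once a septum has been pierced, you should assume that vortexed solvent reaches all its layers. In a laminated septum, the PTFE splits and MTBE pulls polysiloxanes from the silicone, which can suppress your lipid signals and waste MS/MS scans. A pre-cut slit probably has the same effect from the outset.

Removing the backing should shrink those peaks by about two orders of magnitude or more. Red rubber backing helps much less.

Retire the flat-tipped needle too, because it can cut plugs from the discs. Choose point style 5, which has a conical tip and a side opening. Cones that open at the bottom can still clog.

Solvent loss is manageable even though PTFE stays open. Spike in labeled standards beforehand, cool the rack to about 4°C and avoid delays. Do not assume pierced vials are fit for storage.

These expectations rest on limited evidence, so try a small pack first. Put blanks through the whole program, look for a ladder with 74.019 Da spacing, and inspect for debris and leaks.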